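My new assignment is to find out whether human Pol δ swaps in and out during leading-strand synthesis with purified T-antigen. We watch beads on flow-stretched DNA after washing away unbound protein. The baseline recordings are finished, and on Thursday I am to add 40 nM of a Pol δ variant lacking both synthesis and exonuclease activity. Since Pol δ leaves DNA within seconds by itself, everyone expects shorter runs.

That brief lifetime does not establish exchange at a fork, where T-antigen can hold Pol δ for minutes. The variant might even lengthen runs by steadying the helicase while the resident keeps working. I will therefore record 40 nM active enzyme too, and compare uninterrupted runs across all three conditions. Shorter runs with variant than with active enzyme would suggest exchange, while equal lengthening would suggest stabilization. To claim displacement, I want runs below the washed baseline, because replacing an enzyme that has already left shortens nothing. Finding no shortening would leave higher concentrations untested.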